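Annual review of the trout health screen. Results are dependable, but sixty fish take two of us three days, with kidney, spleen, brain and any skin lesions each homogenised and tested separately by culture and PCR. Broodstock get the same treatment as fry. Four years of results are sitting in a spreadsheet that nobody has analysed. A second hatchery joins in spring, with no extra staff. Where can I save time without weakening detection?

Start with the spreadsheet, because it can show which tests you could drop without losing a detection. Spend a day tabulating positives by pathogen, tissue, method and age class, and count how often each tissue or method was the only positive. Few or no positives cannot justify dropping a test, so follow WOAH guidance there.

I would then make these changes:

1. Pool for virology, probably your biggest saving. Combining organs from five fish turns 180 homogenates into 12, where the approved method allows it. First check that weak positives survive that dilution, and keep individual tissue frozen for tracing.
2. Sample by age. Process small fry whole or trimmed. For broodstock, use ovarian fluid at spawning where accepted, keeping individual testing when results decide which eggs you keep, as with bacterial kidney disease.
3. Streak kidney directly for bacteriology, and split one homogenate between virus culture and PCR before adding antibiotics.
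4. Use one screening method per pathogen where your data support it, retaining some culture for unexpected agents and susceptibility testing.

Keep skin lesions and moribund fish separate, and never pool across hatcheries. Keep sixty fish too, since that gives about 95% confidence of detecting 5% prevalence even with a perfect test.

Agree the changes with your fish health authority, then run both schemes side by side once before spring.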